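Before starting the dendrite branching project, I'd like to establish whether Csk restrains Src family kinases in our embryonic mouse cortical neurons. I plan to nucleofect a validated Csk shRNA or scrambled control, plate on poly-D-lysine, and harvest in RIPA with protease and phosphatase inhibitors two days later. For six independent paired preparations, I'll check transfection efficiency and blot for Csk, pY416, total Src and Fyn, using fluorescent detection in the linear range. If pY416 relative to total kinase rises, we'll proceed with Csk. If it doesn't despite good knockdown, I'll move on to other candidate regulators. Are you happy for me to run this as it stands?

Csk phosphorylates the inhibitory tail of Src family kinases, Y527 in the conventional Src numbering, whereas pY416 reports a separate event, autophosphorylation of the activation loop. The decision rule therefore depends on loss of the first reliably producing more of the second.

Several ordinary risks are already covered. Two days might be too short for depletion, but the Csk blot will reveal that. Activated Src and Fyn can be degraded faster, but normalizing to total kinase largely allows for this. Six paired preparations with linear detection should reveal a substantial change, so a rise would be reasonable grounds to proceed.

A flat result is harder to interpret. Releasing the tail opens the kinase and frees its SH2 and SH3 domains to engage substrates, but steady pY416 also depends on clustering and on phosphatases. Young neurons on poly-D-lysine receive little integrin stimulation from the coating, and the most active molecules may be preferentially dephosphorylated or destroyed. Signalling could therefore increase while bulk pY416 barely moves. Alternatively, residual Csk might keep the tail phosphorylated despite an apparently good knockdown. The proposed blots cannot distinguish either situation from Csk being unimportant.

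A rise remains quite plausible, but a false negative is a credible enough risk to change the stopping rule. The right change depends on where in the neuron the response occurs. Csk reaches its targets through adaptors at the plasma membrane, whereas Fyn also occupies perinuclear compartments. If only the surface pool responds, unaffected kinase would dilute the signal.

It is tempting to add a Y527 blot, or to immunoprecipitate Src and Fyn for a cleaner band. Both would still average the same pools, and more replicates would only measure that average more precisely.

Reasoning identifies this risk, but its size is known only from experiment, and the evidence so far is limited. In embryonic cortical neurons, Csk knockdown can leave whole-lysate pY416 almost unchanged while raising it in kinase associated with the surface. Dilution is the probable explanation, though unproven.

The plan should therefore not run as it stands. Intact neurons should be labelled with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, quenched with glycine, and lysed in 1% Triton with inhibitors and no SDS. Streptavidin then recovers surface proteins with their associated kinases. The readout is pull-down pY416 divided by input pY416, compared within each knockdown and scrambled pair.

Probing the pull-downs for total Src and Fyn will distinguish extra phosphorylation from extra recruitment. A rise in this pool justifies pursuing Csk even when the input is flat.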